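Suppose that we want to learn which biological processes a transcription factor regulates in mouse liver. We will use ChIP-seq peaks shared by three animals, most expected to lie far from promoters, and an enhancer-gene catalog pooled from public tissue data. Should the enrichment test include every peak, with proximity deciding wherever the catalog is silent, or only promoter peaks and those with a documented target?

The second option makes an entry in a reference collection the price of admission to the analysis. Whenever such a collection is unfinished, this rule rejects true observations merely because nobody has recorded them. The survivors are individually more trustworthy, but a test that accumulates evidence over many observations can lose more from their scarcity than it gains from their quality.

Here the collection is the enhancer catalog, and the rejected observations are distal peaks, many of which do regulate their closest gene. Processes controlled through them could miss significance, making the factor's role look narrower than it is.

In human data, link maps reliably beat plain nearest-gene assignment only when unlinked peaks fall back on the nearest gene. That makes the first option the better starting point, although its advantage in mouse needs checking. Assign peaks within 5 kb of a start site to the nearest gene, use links for distal peaks that have them, and send the rest to the nearest start site. Retain the original enhancer boundaries, since extension to 1 kb harms human maps far more often than it helps. Test with an adjustment for each gene's assigned sequence length. Finally, run both options and a nearest-gene baseline on identical peak sets from well-studied mouse factors, and see which best recovers their own GO annotations, scored by F1.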